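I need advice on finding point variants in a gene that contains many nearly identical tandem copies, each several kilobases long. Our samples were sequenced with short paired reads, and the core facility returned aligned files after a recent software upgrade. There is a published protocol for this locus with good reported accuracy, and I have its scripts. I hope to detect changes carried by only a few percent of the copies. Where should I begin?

Start with the headers of your files, and compare the aligner, version, options, and reference with those the protocol validated. Its accuracy depends on that upstream alignment, which allocates reads between the repeat and its lookalikes. Realigning to a single unit works only on the reads it is given. Those assigned elsewhere are gone, and those wrongly included can mimic rare variants.

If anything differs or is undocumented, return to raw reads. Alternatively, group the full alignment file by read name and convert it to paired FASTQ. Remap the lot against the whole genome exactly as validated. Do this even if the facility calls its software equivalent. Few direct comparisons exist, but the loss can be large, so waive remapping only after a subset gives matching calls by both routes.

Then extract using tight repeat boundaries, keep multimappers, realign to one unit, and call down to about 1%. Flag positions where the reference copies differ as possible artifacts. Finally, verify some samples with repeat-specific amplicon sequencing. You will learn each variant's fraction, but not which copy holds it.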